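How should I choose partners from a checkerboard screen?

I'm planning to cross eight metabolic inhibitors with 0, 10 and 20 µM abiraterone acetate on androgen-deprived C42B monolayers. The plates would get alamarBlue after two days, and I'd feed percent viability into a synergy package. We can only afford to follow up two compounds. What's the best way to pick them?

People usually enter vehicle-normalised alamarBlue as viability, but here that corrupts the abiraterone-only reference. The drug boosts fluorescence dose-dependently in these cultures while DNA and ATP stay put or drop a little. A partner that just cancels the boost could look like a winner. Wells without cells won't reveal the problem, since they show no boost.

Measure PicoGreen DNA across the checkerboard, divide by vehicle DNA, and give the package those values. Repeat the best combinations with CellTiter-Glo or cell counts, and follow up the two strongest that hold up.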